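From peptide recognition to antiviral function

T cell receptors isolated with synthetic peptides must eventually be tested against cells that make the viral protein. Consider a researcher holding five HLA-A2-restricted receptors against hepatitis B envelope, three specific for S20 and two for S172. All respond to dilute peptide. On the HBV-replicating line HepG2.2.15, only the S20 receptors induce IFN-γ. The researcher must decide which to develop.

Calling the S172 receptors nonfunctional would confuse a limitation of the target with a defect in the receptor. Epitopes from one protein need not be displayed equally. An S172 receptor that overlooks HepG2.2.15 can recognize S-transfected HeLa and infected HepaRG, both carrying HLA-A2, as well as the higher-envelope line HepG2-SML. Limited antigen and modest avidity may explain the difference, though background may matter too. The evidence is narrow, and separating these causes requires varying each independently.

A sound screen therefore spans antigen levels and cell types from the outset. Test both hepatoma lines and HLA-A2 HeLa expressing full-length, matching S, with antigen-negative controls for each background. Dilute TCR-positive effectors from 1:1 to 1:50 and measure killing as well as IFN-γ.

A negative result justifies rejection only when that target specifically activates another receptor against the same epitope. If none responds, raise expression and change background. Discard receptors that react without antigen, rank the rest within epitopes using CD8 and CD4 function, and confirm finalists on infected liver cells.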